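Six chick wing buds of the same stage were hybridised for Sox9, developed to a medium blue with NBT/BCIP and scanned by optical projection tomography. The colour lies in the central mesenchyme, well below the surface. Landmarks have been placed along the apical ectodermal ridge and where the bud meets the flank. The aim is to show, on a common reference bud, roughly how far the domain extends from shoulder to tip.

Each scan combines two measurements: absorbed light records the stain, and autofluorescence records anatomy. The warp is calculated from anatomical landmarks, so it can only be as good as their visibility.

Dense precipitate blocks autofluorescence. It follows that a heavily stained ridge vanishes from the very image used to position it. Its signal then tends to map into the mesenchyme, creating false overlap with domains there. That would be a reason to change to fluorescent tyramide detection.

Here, however, the precipitate is in the core. The ridge and flank junction are unstained, so the landmarks survive, and the ordinary procedure applies.

1. Fit a thin-plate spline that takes each bud's landmarks to those of the reference.
2. Check that the warped anatomy matches the reference.
3. Apply the same transformation to the Sox9 signal, since both channels share coordinates.
4. Take the median of the six buds at each voxel to obtain a conservative domain.

Read the proximodistal extent from that map. The existing chromogenic scans are suitable for this broad question.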